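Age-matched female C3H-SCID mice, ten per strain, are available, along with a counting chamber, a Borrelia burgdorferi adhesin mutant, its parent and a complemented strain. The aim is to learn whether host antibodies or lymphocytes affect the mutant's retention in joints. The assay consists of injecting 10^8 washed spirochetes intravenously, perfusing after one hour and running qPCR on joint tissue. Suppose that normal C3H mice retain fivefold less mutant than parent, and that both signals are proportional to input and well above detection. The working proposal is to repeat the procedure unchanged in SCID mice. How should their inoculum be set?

The tempting adjustment is to give SCID mice fewer organisms, because they control Borrelia poorly and develop higher burdens and worse arthritis. That reasoning comes from infections lasting weeks, during which spirochetes multiply and normal mice raise specific antibodies. Your experiment ends after an hour. Borrelia takes many hours to divide, and a naive mouse cannot mount a new adaptive response in that time, so there is no extra growth to compensate for.

The large intravenous dose serves a different purpose, which is to leave enough organisms in a perfused joint to measure after a brief period of adhesion. That requirement is the same in SCID mice. Acute tolerance should also be similar, since they share the C3H background and retain complement and phagocytes, and washing removes most of the culture medium.

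Something could still differ within the hour. Normal mice have natural antibodies, particularly IgM, which may bind spirochetes and alter their clearance or attachment, whereas SCID mice largely lack them. But that is among the effects you are trying to detect, and adjusting the dose to equalise joint signals would obscure it. Could slower clearance push retention into saturation? It is possible in principle, but your signals are proportional to input, so nothing suggests you are near a ceiling. They are also well above detection, leaving room for a fall. I see no reason to spend mice on a titration.

The informative comparison is the mutant-to-parent ratio in each host, with the complemented strain tying the defect to the adhesin. If the roughly fivefold deficit persists in SCID mice, it does not require antibodies or mature lymphocytes. If it clearly narrows or widens, they probably contribute, although this experiment alone won't say which. Using the same input keeps that comparison straightforward, and chamber counts suit it because qPCR also measures organisms without regard to their ability to form colonies.

Give the SCID mice the same 10^8 washed, chamber-counted spirochetes of each strain, and run the procedure unchanged.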